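Dear student,

Anyone imaging protein aggregation would assume that extra dye just makes aggregates easier to see. With dilute p53, however, the usual amounts of thioflavin T hinder their formation, possibly by attaching to intermediates. The protein appears less prone to aggregate than it is.

Microbiologists likewise trust a heme sensor to reveal which strain holds more heme. Yet a sensor that consumes heme can reverse the ranking of mutant and wild type, perhaps by upsetting them unequally. Both tools leave you studying a treated system.

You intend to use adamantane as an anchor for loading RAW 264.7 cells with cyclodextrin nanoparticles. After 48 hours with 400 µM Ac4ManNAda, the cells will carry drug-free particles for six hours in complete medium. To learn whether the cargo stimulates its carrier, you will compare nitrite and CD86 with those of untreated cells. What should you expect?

Your anchor, like that dye and sensor, has ample time to influence the property being measured. Here the property is activation, and any effect of the anchor would be blamed on the cargo.

Expect high CD86 even if the particles are harmless. It is a particular fact about this line that labeling alone raises CD11b and lifts CD86 and F-actin about as far as lipopolysaccharide does. It induces no nitric oxide, so flat nitrite would falsely reassure you. The adamantane is probably responsible, because soluble versions partly imitate the effect and ManNAc does not.

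Judge the cargo against labeled, particle-free cells. To trace the anchor's effect, add particle-free groups given vehicle, amantadine or adamantanecarboxylic acid (up to 800 µM), fivefold ManNAc, and dose-matched Ac4ManNAc. Benchmark them against 100 ng/mL lipopolysaccharide for 24 hours.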